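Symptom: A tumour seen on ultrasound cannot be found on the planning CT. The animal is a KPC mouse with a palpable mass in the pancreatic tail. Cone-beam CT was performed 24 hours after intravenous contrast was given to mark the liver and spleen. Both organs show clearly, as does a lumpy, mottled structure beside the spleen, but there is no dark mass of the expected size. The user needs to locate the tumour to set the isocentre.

Likely cause: If the injection was Fenestra LC, the mottled structure is probably the tumour. Spontaneous KPC tumours admit little contrast early, but they accumulate this liver agent over a day despite their fibrosis. Their appearance then varies from kidney-like dimness to liver-like brightness, so a search for a dark mass can miss them entirely.

Remedy: Work from the existing scan.

1. Trace the spleen from end to end, and then the liver lobes, to establish that the structure belongs to neither.
2. Compare its position and shape with the ultrasound mass.
3. If they agree, contour the entire structure, including its darker pockets, without thresholding.
4. Set the isocentre from that complete contour.
5. Before any further injection, check for retained contrast. It can still be present at six days, mostly around the margin.

Confirmation: Experience with this effect is limited, and brightness alone does not prove that tissue is malignant. At necropsy, verify the site and, while contrast remains, image the removed mass together with liver, spleen and kidney.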